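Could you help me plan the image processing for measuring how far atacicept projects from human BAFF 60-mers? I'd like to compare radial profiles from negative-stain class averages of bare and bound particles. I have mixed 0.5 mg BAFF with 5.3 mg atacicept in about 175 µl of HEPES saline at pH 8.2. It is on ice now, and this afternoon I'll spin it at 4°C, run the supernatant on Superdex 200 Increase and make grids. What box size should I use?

The 4°C spin matters most here, because it could leave you no particles to average. On ice, nearly all this complex precipitates, although it is not permanently crosslinked. Confirm that a drop clears on warming, then spin the rest cold and save the pellet. Dissolve it in your HEPES saline at room temperature, run the Superdex at room temperature, and keep the early fractions off ice until staining. You should recover intact, coated particles around 340 Å wide, versus 220 Å bare, so start with a box of roughly 550 Å.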